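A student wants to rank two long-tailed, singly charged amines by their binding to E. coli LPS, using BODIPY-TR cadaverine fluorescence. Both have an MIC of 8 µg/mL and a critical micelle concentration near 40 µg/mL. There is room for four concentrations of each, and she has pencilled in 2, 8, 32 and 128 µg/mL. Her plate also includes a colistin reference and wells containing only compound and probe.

**Which concentrations should she use?**

She should use 1, 2, 4 and 8 µg/mL. Such amines can displace much of the probe at a quarter of their MIC, while the signal can drop from around twice the MIC. Readings at 32 and 128 µg/mL could be falsely low and reverse her ranking.

**Would a normal control make 32 µg/mL trustworthy?**

It would not. The suspected cause is self-quenching of probe in micelles made of both amine and LPS, which cannot form in her LPS-free wells. They may also form below the pure amine's critical micelle concentration. The explanation is unproven and the window approximate, so she should locate the peak with a pilot titration to 32 µg/mL under identical conditions, including LPS.

**How should she compare the compounds?**

She calculates 100 × (F − F0)/(Fref − F0) from the sample signal F, the LPS-plus-probe signal F0 and the excess-colistin signal Fref. She then compares equal molar concentrations on the rising portions. Any decline beyond replicate error is reported but not fitted, and a peak is not taken as saturation.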